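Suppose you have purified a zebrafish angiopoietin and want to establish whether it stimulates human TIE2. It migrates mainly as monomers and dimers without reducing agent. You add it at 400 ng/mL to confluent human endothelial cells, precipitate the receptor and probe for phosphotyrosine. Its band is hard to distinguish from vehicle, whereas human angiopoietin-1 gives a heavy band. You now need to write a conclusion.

Begin with what the band adds together. Let baseline signal be B, with a fraction f coming from junctional receptors that the ligand stimulates k-fold. The remainder is unchanged, so the treated signal is B(1 − f) + Bfk. Dividing by B gives:

Bulk fold change = 1 + f(k − 1).

If f were 0.05 and k were 5, the band would rise only 1.2-fold, which is easily lost in blot noise. Your lane therefore cannot establish inactivity.

To approach k, you must push f toward one by measuring only the junctions. Stimulate confluent coverslips for one hour across several doses, with vehicle, angiopoietin-1 and angiopoietin-2 controls. Fix, co-stain total and Tyr992-phosphorylated TIE2, and image identically without saturation.

Local phospho signal depends on both receptor amount and phosphorylation per receptor. To cancel the amount, calculate R = phospho/total within each junction after subtracting backgrounds.

Selecting bright puncta would inflate R, so outline several hundred random contacts per condition without that channel. If R exceeds vehicle across three or more independent experiments, conclude weak, junction-localized agonism. No universal cutoff is established, so judge increases against vehicle variability.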